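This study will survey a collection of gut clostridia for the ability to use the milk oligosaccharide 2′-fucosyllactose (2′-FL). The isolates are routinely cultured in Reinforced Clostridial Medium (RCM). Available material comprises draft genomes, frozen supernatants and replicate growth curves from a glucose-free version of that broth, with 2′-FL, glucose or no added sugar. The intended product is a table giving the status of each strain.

No negative will rest on RCM curves alone, however well glucose controls grow, because this medium can conceal 2′-FL use. We will also test yeast-Casitone medium and measure residual sugar in both against uninoculated broth. Substrate loss with extra growth or fermentation in either will define a user. "Use not detected" will require intact substrate in both while a known user consumes it. Before trying further media on negatives carrying a GH95 fucosidase gene, we will check for both a secretion signal and a fucosyllactose transporter. Finding either will justify retesting.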